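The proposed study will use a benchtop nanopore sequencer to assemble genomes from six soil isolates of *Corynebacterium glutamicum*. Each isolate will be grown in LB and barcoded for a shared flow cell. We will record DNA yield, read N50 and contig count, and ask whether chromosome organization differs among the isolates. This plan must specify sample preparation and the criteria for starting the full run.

We will first pilot a complete Zymolyase and detergent lysis on each isolate. Nanopore reads cannot outrun their templates, so shearing by beads could leave assemblies too fragmented to compare. The absence of yeast glucan does not disqualify this recipe, which produces single-scaffold PacBio DNA from BRC-JBEI 1.1.2. Its transfer to our isolates and instrument has yet to be shown.

Each saturated 25 ml culture will be pelleted and suspended in 2 ml of buffer (5 mM DTT, 2% w/v SDS, 2% v/v Triton X-100, 2% v/v Tween-80, 250 mM NaCl, 2 mM EDTA, 1 mg/ml RNase A) with 30 units of Zymolyase 100T. Incubation will last 30 minutes at 50°C and 3 hours at 37°C, ahead of phenol-chloroform extraction and isopropanol precipitation.

We will assess yield fluorometrically, size the DNA on a low-percentage gel and sequence a small test library. Fragments of approximately 20 kb are our working expectation, so the analysis will not rely on ultralong reads. An isolate will enter the full run once its DNA meets the kit's input requirements and its test reads span an rRNA operon.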